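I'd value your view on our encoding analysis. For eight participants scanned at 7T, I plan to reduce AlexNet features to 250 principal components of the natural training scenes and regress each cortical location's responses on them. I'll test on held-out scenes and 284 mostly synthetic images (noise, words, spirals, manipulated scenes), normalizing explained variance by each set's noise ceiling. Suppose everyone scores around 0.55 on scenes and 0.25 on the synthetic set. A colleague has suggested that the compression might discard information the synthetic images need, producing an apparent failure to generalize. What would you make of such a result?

Principal component compression relies on test images varying along much the same directions as training images. Held-out scenes meet that condition, whereas noise, words and spirals may excite feature combinations that scenes rarely do, so your colleague's mechanism is reasonable.

To explain the gap, though, the discarded directions would need to recover about 0.30 of the explainable variance, more than doubling your synthetic score, using weights learned only from scenes. Those directions individually vary little in training, so their weights would be poorly estimated, and a regularized full-feature model would shrink them heavily. Meanwhile, the retained components should carry much of the contrast, orientation and spatial frequency information that drives responses to these patterns. I would expect extra components to help modestly. The compression is also part of your model, so anything it loses on unfamiliar images is a real limit of that model.

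The other concern is that synthetic images may evoke less reliable response differences, particularly in higher visual areas. Your separate noise ceilings largely handle that, provided locations with near-zero ceilings do not dominate the average.

I would read 0.55 against 0.25 in all eight participants as a real failure of this scene-trained encoding model to generalize fully, with less than half its normalized performance retained. It does not show that AlexNet lacks the relevant information. Refitting with ridge regression on many more components would measure the compression's share, and I expect most of the gap would remain.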